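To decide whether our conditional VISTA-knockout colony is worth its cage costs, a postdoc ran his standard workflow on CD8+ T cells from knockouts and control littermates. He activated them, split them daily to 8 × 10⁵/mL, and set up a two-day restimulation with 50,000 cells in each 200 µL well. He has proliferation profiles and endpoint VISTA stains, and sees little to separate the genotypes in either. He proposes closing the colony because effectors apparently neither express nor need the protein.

Keep the colony until the comparison has been repeated with controls that demonstrably carry VISTA. Controls that stain like knockouts mean the assay may have compared two populations without the surface protein.

His handling would be expected to cause this. Activated mouse CD8+ cells can express VISTA for more than two weeks, but a day below approximately 3 × 10⁶/mL is enough to lose it. At higher densities it persists for at least 72 hours. His expansion was nearly fourfold too dilute, and his assay, at 2.5 × 10⁵/mL, was twelvefold too dilute. I recommend the following repeat.

1. Find a workable density, since the threshold has only one laboratory behind it. Seed control blasts in the assay plate at 0.5, 1, 2, 3 and 5 × 10⁶/mL. Stain beforehand and at 24 and 48 hours, with knockouts defining background, and take the lowest density that leaves cells healthy and positive.
2. Hold both genotypes at that density through every split and wash, including the washes after proliferation dye labeling. This is the essential correction. Divide live count by target density to get the volume, so 18 million cells at 3 × 10⁶/mL receive at most 6 mL.
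3. Carry the same density into restimulation. At that concentration, each of his wells needs 600,000 cells.
4. Stay in 96-well plates if possible. Otherwise, also keep concentration × volume ÷ growth area near 2 × 10⁶ cells/cm², an extrapolated precaution in case contact matters.
5. Check medium color and survival frequently, and exchange part of the medium at a fixed volume, because starvation could also hide a proliferation difference.
6. Stain spare wells of both genotypes when the assay starts and ends.

If controls remain positive and proliferation still matches, that is real evidence about this readout and can inform the colony decision. If they are negative, the question is still open.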